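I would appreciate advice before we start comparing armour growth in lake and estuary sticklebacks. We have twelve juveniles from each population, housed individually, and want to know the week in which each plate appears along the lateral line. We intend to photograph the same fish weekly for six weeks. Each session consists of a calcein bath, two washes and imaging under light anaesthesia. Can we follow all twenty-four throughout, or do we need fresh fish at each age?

Follow all twenty-four. Fresh fish are advisable when neuromasts are being labelled with DASPEI, since repeating that dye is reported to leave some unstained. Labs disagree on that point, so if you ever add it, check restained fish against siblings stained for the first time at the same stage. Your sessions use calcein as the sole dye, and weekly calcein works for about two months, which covers your six weeks.

At each session, bathe the fish in 0.2% calcein for 10 minutes, wash twice and photograph the same flank. Record body length and score every segment, counting even a sliver of calcification as a plate. Return each fish to its own container so that its identity is secure.

Date each plate to the interval between the last image without it and the first image with it. Then compare the populations by age and length at onset and by the order in which plates are added. Following the same animals is exactly what gives you those individual histories.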